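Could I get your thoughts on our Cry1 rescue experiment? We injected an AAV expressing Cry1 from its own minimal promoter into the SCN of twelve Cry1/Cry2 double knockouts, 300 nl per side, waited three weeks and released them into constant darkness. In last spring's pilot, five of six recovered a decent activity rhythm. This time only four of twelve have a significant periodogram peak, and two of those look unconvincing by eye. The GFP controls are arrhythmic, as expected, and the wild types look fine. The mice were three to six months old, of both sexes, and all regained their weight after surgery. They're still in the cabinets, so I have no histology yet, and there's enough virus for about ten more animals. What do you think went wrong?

I suspect that too little of the SCN was transduced, most likely because the injections missed. However, five of six versus four of twelve is within sampling variation (Fisher's exact p is about 0.13), so the pilot may also have been lucky.

- Targeting is the first suspect because an error of 200 to 300 micrometres can miss the SCN or put virus into the third ventricle. Check for changes in operator, rig or skull levelling, and confirm the coordinates with dye.
- The virus may have lost potency, particularly if it was refrozen, stored dilute or came from a new lot. Compare its history with the pilot's and test expression in vivo, since a genome titre can miss lost infectivity.
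- Rescue may be slow or obscured by the analysis. Rescued periods can be long, as expected without Cry2, so search about 20 to 32 hours and analyse the latest ten days separately. Check that the pilot used the same sensors and scoring window, since some weak rhythms persist under motion sensors but fade on wheels. That varies between labs and may not apply to Cry1 rescue, so if you switched to wheels, add motion sensors to check.

I would record for another two weeks, then perfuse all twelve and the GFP controls. Section through the whole SCN, detect the vector's tag or CRY1, and score coverage on each side blind to behaviour. Include pilot sections if you have them, and bear in mind that expression from this promoter oscillates, so faint staining in a rhythmic mouse may reflect collection time.

Strong expression beside the SCN means a miss, while consistently sparse expression around well-placed tracks suggests weak virus or poor delivery. Good GFP coverage in the controls would point towards the Cry1 stock. If arrhythmic mice have good bilateral expression, look for injection damage and verify the construct.

Save the remaining virus until you have that histology, then test it in two mice before committing the rest. Keep 300 nl per side, inject at 50 to 100 nl per minute, watch the meniscus to confirm delivery, and wait ten minutes before withdrawing. If expression is poor, order a fresh preparation and freeze it in single-use aliquots.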